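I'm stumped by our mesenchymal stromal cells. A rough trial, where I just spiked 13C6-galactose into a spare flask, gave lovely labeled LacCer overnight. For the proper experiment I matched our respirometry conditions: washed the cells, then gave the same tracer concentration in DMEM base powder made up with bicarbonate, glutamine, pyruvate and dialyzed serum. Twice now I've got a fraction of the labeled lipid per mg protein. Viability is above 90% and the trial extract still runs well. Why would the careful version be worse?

My best bet is that your labeling medium has no glucose. The DMEM base used for respirometry usually omits it, and you don't list adding any. Cells use galactose slowly, so they can stay viable on glutamine and pyruvate while running short of the UDP-glucose needed for GlcCer, LacCer's precursor. The lost synthesis can outweigh any gain from less tracer dilution.

Check the powder's label, then compare your medium overnight with 0, 5.5 and 25 mM glucose at constant tracer, alongside the original spike-in. Include 25 mM because even low-glucose DMEM can label fibroblasts poorly, though your cells may differ. Measure total and labeled LacCer per mg protein, including M+6 and M+12, since even in high glucose the tracer can label both sugars and escape an M+6 transition.

If glucose doesn't rescue it, try your usual serum, since dialysis removes small nutrients. The spike-in method is a sound fallback.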